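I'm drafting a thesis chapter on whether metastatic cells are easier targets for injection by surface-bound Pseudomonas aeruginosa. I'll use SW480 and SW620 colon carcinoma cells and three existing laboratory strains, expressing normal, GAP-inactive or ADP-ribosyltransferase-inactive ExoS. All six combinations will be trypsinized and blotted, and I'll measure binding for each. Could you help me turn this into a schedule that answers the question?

Build the schedule around counting internal and external bacteria in all six combinations. Binding plus a blot cannot establish injection, because trypsin also spares bacteria that have entered cells. Rat MTC and MTLn3 cells, infected with otherwise effectorless bacteria expressing plasmid ExoS, can bind about equal numbers while uptake and protected ExoS both differ several-fold. Treat that as a possibility to test in your colon lines.

Don't let one strain stand in for the others, since ExoS itself alters uptake. In the rat pair, inactivating the GAP domain largely removes both differences. Inactivating the ADP-ribosyltransferase domain modestly strengthens the MTC band without detectably increasing uptake, so the two measurements don't always move together.

The day before each run, seed chamber slides along with the blot plates. For infection, try 10^7 CFU/ml for 3 hours first. I would keep medium, dose and duration identical between formats, although that is caution more than a proven requirement. Afterward, tag exposed bacteria with a lipopolysaccharide antibody. Fix and permeabilize, then tag every bacterium in a different color. Keep unpermeabilized wells to confirm that all labeled bacteria there have both tags. This is one practical counting method, with no demonstrated advantage over others.

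At the microscope, assess about 150 cells per combination, drawing on several independent infections. A bacterium bearing only the later tag is internal. For each strain, calculate SW620 over SW480 for internal bacteria per cell and for band intensity.

Should the stronger band repeatedly come with more internal bacteria, even sparse ones, the blot is ambiguous. Those bacteria could be contributing ExoS, or host Rho/ROCK signaling could be promoting uptake and injection separately, so avoid normalizing to uptake. Comparable counts make uptake a less likely explanation but leave room for unequal secretion inside the cells.

Write the chapter about protease-protected, cell-associated ExoS and uptake. Conclude that surface injection differs only where both lines have essentially no internal bacteria and equal binding and viability.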